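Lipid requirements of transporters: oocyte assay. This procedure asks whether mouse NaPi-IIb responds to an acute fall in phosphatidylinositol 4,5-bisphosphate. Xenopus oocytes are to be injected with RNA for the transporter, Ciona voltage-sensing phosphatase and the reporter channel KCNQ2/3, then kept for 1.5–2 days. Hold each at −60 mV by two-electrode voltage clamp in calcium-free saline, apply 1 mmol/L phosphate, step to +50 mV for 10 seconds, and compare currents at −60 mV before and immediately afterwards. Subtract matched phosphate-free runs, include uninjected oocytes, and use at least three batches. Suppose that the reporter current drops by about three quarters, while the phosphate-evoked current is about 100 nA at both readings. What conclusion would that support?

Let's imagine we call the transporter insensitive and turn out to be wrong. What could have slipped past the controls? One candidate is the depolarization itself. If ten seconds at +50 mV boosted subsequent transport, it could conceal inhibition by lipid loss, and phosphate-free runs would not show it. But the boost would have to match the inhibition closely. The transporter's voltage-dependent transitions relax in milliseconds to tens of milliseconds, while the lipid takes many seconds to recover. A brief pause in transport also barely changes substrate concentrations in something as large as an oocyte. Such cancellation is unlikely.

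Could the subtraction have fooled us? After the step we have KCNQ tails and possibly endogenous currents, which may be substantial beside 100 nA. However, these also occur in the matched phosphate-free runs, and calcium-free saline limits calcium-activated chloride current. With recovery between runs, the residual should be small, and it too would have to replace the missing transport current almost exactly.

Finally, did we remove enough lipid? The three-quarters fall in reporter current shows substantial PI(4,5)P2 depletion. Still, KCNQ2/3 is a sensitive reporter, and the phosphatase converts PI(4,5)P2 into PI4P. A very tight binding site, or one satisfied by PI4P, could stay occupied. That limits how far we generalize, but it does not undermine the question we asked.

We can conclude that mouse NaPi-IIb current in oocytes, at −60 mV and 1 mmol/L phosphate, is not detectably affected by an acute fall in PI(4,5)P2 large enough to strongly inhibit KCNQ2/3. That is a sound negative result, although it does not establish independence from all phosphoinositides.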